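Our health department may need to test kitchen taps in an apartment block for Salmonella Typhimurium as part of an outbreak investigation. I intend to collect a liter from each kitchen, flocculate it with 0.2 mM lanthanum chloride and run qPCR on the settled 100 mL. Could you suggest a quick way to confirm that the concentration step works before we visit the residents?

Most people would spike autoclaved water first, but good capture there can hide a complete lack of enrichment in untreated tap water. Spike the building's non-autoclaved water at 10⁶ CFU per liter, and flocculate duplicates with and without 20 mM sodium bicarbonate, added before the lanthanum. Measure floc and supernatant by qPCR, multiply by their volumes and calculate the floc's share. Even with bicarbonate, expect only a quarter to a half for Salmonella, less predictably at low counts. Adopt bicarbonate if it clearly lifts a share near 10%, but switch methods if both versions miss your detection limit.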